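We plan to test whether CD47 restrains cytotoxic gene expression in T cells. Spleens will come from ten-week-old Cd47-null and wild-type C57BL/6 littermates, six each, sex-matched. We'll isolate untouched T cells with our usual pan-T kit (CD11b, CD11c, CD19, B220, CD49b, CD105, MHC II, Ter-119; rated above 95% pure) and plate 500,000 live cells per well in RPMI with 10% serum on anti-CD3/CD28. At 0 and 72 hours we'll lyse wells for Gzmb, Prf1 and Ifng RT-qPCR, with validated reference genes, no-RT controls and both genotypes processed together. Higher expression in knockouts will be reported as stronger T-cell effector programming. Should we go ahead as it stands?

Littermates, sex matching and joint processing take care of the obvious background and batch differences, and our validated reference genes should cope with the growth that follows activation. We might worry about macrophages clearing cells that lack CD47, but we never mix genotypes and we deplete myeloid cells, so that is unlikely to shape these cultures.

The harder question is whose RNA we will be measuring. Gzmb, Prf1 and Ifng are also characteristic NK cell transcripts, and resting NK cells carry far more of them than naive T cells do. Our cocktail removes NK cells mainly through CD49b, with help from CD11b, and contains neither NK1.1 nor NKp46. Immature NK cells and related innate lymphocytes that are low for both depletion markers can therefore pass through. Because the knockout affects every lineage, and CD47 can influence NK homeostasis, we cannot assume equal carryover. The purity rating presumably describes normal spleens, and even within it, a shift from one to four percent contamination could substantially raise our baseline signal without changing any T cell.

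Would the 72-hour samples rescue us? Activated T cells should dominate by then, making direct NK contributions smaller. However, those wells still reflect the starting mixture, and more CD8 or memory-like cells in the knockouts would raise all three transcripts too. Plating equal live counts does not correct that, and six mice per group would simply reproduce a consistent difference in composition. We don't know that either imbalance exists, but both are credible risks, and the lysates alone could not separate them from stronger programming.

We should go ahead with two changes. We'll add biotinylated anti-NK1.1 to the depletion for both genotypes, accepting the loss of NK1.1-positive T cells, and stain an aliquot from every mouse at both times for CD3, NKp46, CD4, CD8 and CD44. If expression is higher in preparations that are equally clean and similarly composed, we can be fairly confident in attributing it to T-cell effector programming.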